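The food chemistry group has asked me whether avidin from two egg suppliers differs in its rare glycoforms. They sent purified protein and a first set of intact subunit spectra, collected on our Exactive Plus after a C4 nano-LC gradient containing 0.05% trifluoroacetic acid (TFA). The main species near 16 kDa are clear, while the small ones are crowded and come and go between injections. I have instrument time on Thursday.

Some of that crowd could be common glycoforms carrying TFA. I will look above each large peak for m/z shifts of 113.993/z, where z is the charge, and for twice and three times that.

If they are there, how do I shed them? Being noncovalent does not guarantee that they will fall off in the source, where a full 100 V can leave them as they were. I will go straight to the collision cell, with All Ion Fragmentation at just 10 eV, which should remove most of them.

Cutting the TFA by half might brighten the spectrum, but the adducts would stay, as they would in a mixed acid. With purified protein I can spare some resolution, so I will also try 0.05% difluoroacetic acid alone. Its satellites fall at multiples of 96.002/z. I will avoid 0.1%, which can hide weak species.

I cannot assume this carries over to avidin. Triplicates with the cell energy on and off will show whether adduct ratios fall, bare signal rises or sugars break off. Both suppliers then get whichever method yields the most non-overlapping glycoform patterns above 10,000 in all three runs.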